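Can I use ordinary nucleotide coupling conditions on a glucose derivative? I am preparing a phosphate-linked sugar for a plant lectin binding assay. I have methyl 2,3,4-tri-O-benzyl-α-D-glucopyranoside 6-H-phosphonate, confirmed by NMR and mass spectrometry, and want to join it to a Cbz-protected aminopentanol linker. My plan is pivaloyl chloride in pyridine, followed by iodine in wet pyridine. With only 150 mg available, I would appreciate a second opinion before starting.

Yes, your plan is sound. Pyridine causes trouble when the phosphorus group occupies the anomeric position of a reactive sugar, where it can be displaced to give an N-glycosyl pyridinium salt. Such substrates call for 2,6-lutidine in both stages. Yours has phosphorus on O-6, while C-1 is capped as a stable methyl glycoside, so that route is closed.

Dry the H-phosphonate together with 1.2–1.5 equivalents of linker by evaporating anhydrous pyridine from them. Redissolve them in pyridine at about 0.1 M and add 2.5–3 equivalents of pivaloyl chloride at room temperature. Look at a TLC plate after ten minutes, and expect completion within half an hour.

Then add 1.5–2 equivalents of iodine in 98:2 pyridine/water and stir for 15–30 minutes. Reduce the excess with thiosulfate, extract into chloroform and wash with triethylammonium bicarbonate. A silica column in methanol/chloroform with 1% triethylamine will provide the salt. Its ³¹P signal should lie close to 0 ppm, with no one-bond P–H coupling left.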